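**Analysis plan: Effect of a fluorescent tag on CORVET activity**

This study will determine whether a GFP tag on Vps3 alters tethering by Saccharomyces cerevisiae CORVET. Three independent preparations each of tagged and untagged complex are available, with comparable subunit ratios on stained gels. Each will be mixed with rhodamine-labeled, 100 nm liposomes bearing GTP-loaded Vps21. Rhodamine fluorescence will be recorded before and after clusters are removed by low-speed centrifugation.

**Membranes.** The primary comparison will use only liposomes containing 10 mol% long-chain PI3P in a complete dilinoleoyl vacuole-mimic background. At the conventional 1–2 mol%, both complexes may barely tether, making a harmful tag appear neutral. The balance will comprise, in mol%, dilinoleoyl PC (37.6), dilinoleoyl PE (18), dilinoleoyl PS (4.4), dilinoleoyl PA (2), soy PI (18), ergosterol (8), diacylglycerol (1) and rhodamine-PE (1). Simple PC/PE and palmitoyl-oleoyl backgrounds are excluded because high PI3P does not compensate for them.

**Outcome.** Reactions containing 100 nM complex and 0.17 mM lipid will run for 10 minutes at 27 °C before a 5-minute spin at 2,500 × g. Tethering will be calculated as 1 − (supernatant signal / pre-spin signal). We will report the tagged-minus-untagged difference with a confidence interval, treating preparations as replicates.

**Validity.** Untagged CORVET must exceed both buffer-only and Rab-free controls, or lipid composition will be reviewed first. A positive HOPS result cannot substitute for this criterion. Since the PI3P requirement is only coarsely mapped, we will also titrate to at least 10 mol%, with PC equal to 47.6 minus the PI3P percentage.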